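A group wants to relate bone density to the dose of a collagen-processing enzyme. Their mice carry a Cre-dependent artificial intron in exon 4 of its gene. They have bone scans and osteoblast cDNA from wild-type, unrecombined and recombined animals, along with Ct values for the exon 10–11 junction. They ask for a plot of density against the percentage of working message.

The horizontal axis depends on which molecules get counted. The insert divides exon 4 into upstream A and downstream B. Its donor can join its own acceptor, restoring the exon, or join exon 5, discarding B.

Call the amounts of those products N and S. Before Cre, exons 10–11 report N + S, which can look normal while N falls. Cre removes the branch point but spares the donor, so at an affected locus essentially all remaining message is S. Plotting the sum would overstate the working dose.

To exclude S, run qPCR across the B–exon 5 junction. For each assay, subtract the reference gene's Ct, then subtract the wild-type mean of that difference to obtain ΔΔCt. Percent of wild type is 100 × 2^(−ΔΔCt). A lower B value supports skipping. Plot that value, after checking by RT-PCR and sequencing that it does not come from transcripts retaining cassette stops.

S might still encode functional protein if B's length divides by three, so insertion sites should make its loss shift the frame and create an early stop. Alleles behave differently and the frequency of skipping is unknown, so test this one before fitting the curve.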